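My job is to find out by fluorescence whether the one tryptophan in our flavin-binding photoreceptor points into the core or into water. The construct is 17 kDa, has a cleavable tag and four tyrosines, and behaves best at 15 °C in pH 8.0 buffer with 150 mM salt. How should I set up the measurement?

I need light from one small part of a complicated object. Whatever else shines at those wavelengths will be booked to that part. Parasite assays suffer this way when plant flavonols, probably glowing inside host cells, get counted as surviving fluorescent parasites.

My equivalent would be tyrosinate. Protein tyrosines sometimes ionize at this pH, and emission at 340–345 nm would probably drag a buried tryptophan's peak toward an exposed reading.

I therefore cannot trust 295 nm to excite tryptophan exclusively. I will first replace the tryptophan and record that variant with concentration, pH and settings unchanged. Negligible emission clears me to use peak position and quenching. Otherwise I will wash a tryptophan auxotroph, starve it for about 30 minutes and add 7-azatryptophan before induction, then check the protein's activity and excite at 310 nm, reading near 380 nm.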